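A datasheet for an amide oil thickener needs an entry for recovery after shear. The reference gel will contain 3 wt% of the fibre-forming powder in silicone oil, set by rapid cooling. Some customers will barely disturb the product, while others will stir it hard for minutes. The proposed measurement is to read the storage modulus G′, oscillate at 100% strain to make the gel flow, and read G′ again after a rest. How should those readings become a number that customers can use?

A figure from that one run could promise the customers who stir nearly ten times the recovery that a harsh test would show. The remedy follows from how the readings arise.

Start with the modulus. It describes undisturbed gel only within the linear range, so sweep from 0.01% to 1000% at 1 Hz and select a linear probe strain, normally 0.01–0.1%. Call the modulus of a fresh sample at that strain G′(0).

After n rounds of shear and rest, you read G′(n). The ratio G′(n)/G′(n−1) describes only the last round. If each round kept 80%, it would look steady while three rounds left about half the stiffness. Hence:

Recovery (%) = 100 × G′(n)/G′(0).

Next, G′(n) depends on the shear that preceded it. G″ overtaking G′ marks flow, but says little about severity. This sort of gel can heal nearly fully after 100%, some fifty times its crossover, and regain roughly a tenth after sustained 700%. One amplitude therefore cannot stand for both. Use 100% and a strain representing hard stirring, provisionally 700%.

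Finally, isolating amplitude requires matching everything else. Give each strain fresh duplicates, the same probe and the same timings, for example three or four rounds of 10 minutes' shear and 50 minutes' rest at 1 Hz. Watch the edge. If the severe figure is far lower, rerun with rough plates or a changed gap, and treat it as a material property only if it recurs with the edge undamaged.

You can safely write "Measured G′ recovered to X% after 100% strain and Y% after 700%," with the timings. "Strong shear destroys the contacts between fibres" would go too far, as slip, edge cracking or lost sample might also depress the reading. Print both recoveries with their conditions, and leave that explanation off the sheet.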